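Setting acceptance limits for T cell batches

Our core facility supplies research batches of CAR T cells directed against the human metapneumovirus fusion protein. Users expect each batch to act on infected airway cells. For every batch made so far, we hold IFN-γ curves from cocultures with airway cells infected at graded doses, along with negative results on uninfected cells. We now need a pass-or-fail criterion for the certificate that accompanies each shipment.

The customary criterion is a minimum coculture IFN-γ value, but this could pass batches that respond mainly to free virions, which also carry fusion protein. Validate the assay first.

1. Test purified virions without airway cells, because this determines what the curves can mean and cannot be assumed for a given CAR. Use 50,000 T cells, zero and 0.5–8 infectious units per cell, and a 24-hour harvest.
2. Run irrelevant-CAR cells, non-transduced cells and anti-CD3/CD28 controls alongside. A virus response unique to the product shows that its receptor detects particles.
3. Measure shed virus by RT-qPCR at every dose and compare genome-matched virion-only wells. Similar output means particles alone might earn a pass. Apply no subtraction, as additivity is uncertain.
4. Set the acceptance limit on specific lysis of infected targets with confirmed surface antigen, since users need activity against cells. Do not substitute virus reduction, which cytokines alone can cause.
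5. If virions activate the product or remain untested, certify IFN-γ only as a response to cellular antigen, particle antigen or both, so that users do not overinterpret it.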